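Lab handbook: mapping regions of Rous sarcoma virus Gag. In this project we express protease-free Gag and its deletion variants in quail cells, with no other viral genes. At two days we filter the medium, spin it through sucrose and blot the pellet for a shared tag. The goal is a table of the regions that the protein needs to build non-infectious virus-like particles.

1. Include undeleted Gag and empty vector in the same quail cells, because behavior can vary between expression systems.
2. Blot lysates and pellets alike. Divide each variant's pellet/lysate ratio by that of undeleted Gag and multiply by 100. Label this "release of pelletable Gag", since even a heavy band can occur without particles, probably from aggregates shed on membrane.
3. **Before marking any region dispensable, examine producer cells by thin-section electron microscopy.** This establishes whether particles exist. Fix at harvest, include variants with normal release, and search the plasma membrane, cytoplasm and extracellular space in independent transfections.
4. Score bands and images together. A band with spherical buds and free shells supports assembly, whereas one with only dense membrane patches suggests a defect. A weak band with tethered or internal particles suggests faulty scission or targeting, respectively.
5. Image the pellet when readouts conflict, because sections miss rare particles.
6. Limit conclusions to these conditions, and remember that deletions can cause misfolding.

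Evidence for misleading bands is slim and comes from HIV-1 Gag. Your images will show whether it applies here.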